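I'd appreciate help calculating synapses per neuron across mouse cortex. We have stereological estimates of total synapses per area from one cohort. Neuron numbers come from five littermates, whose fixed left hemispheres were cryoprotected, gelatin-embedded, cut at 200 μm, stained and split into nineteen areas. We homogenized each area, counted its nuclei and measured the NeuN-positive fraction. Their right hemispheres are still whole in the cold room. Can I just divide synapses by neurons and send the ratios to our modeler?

Calibrate the denominator first. Counts from sectioned, microdissected cortex can run 25-30% low, which would make your synapses per neuron roughly 40% too high. This can happen without washes or visible tissue loss, and repeatable aliquots won't reveal it. Nuclei cut by the blade explain too little of the deficit for a geometric correction to work.

1. Dissect the cortex whole from each stored hemisphere. Reproduce the outer boundaries and white matter treatment used on the left, or you will mistake anatomical differences for loss.
2. Homogenize it in a known volume with DAPI and count the nuclei. Check that each left count covers all the pooled pieces of its area. For any areas still to be processed, use a known volume such as 500 μl and sample from the homogenizer itself.
3. Calculate F = intact total / sum of the nineteen regional counts, separately for each mouse.
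4. Calculate neurons per area as raw nuclear count × F × NeuN-positive fraction, and then average across mice.
5. Check that the five factors are similar and that the intact totals agree with independent counts using your definition of cortex. The match between corrected sums and intact totals is built in and tells you nothing.
6. Divide each area's synapse total by its corrected neuron number. Do not apply F to the stereological synapse estimates.
7. Give your modeler the raw counts and factors along with the ratios.

This assumes that the hemispheres are symmetric and that all areas and cell types lose the same proportion. It changes the scale of your ratios, but cannot fix preferential loss of neurons or of one area.

If the stored tissue proves unusable, your workflow is close enough to borrow F ≈ 1.4. Label the ratios as estimates based on that factor, and run the model across at least F = 1.25-1.6. The value rests on little evidence, so check it on a few paired hemispheres when you can.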